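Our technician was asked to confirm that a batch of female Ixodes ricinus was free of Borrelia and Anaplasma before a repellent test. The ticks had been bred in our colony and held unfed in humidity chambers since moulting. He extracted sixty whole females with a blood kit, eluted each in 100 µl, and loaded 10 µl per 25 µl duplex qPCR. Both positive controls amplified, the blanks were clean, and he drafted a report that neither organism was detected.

His report can go ahead. Negatives at this template volume would deserve suspicion if the females had been removed from animals. Such extracts can inhibit qPCR even when the tick looks flat and a blood kit was used. Some reactions lose a target completely while others show normal Cq values, and the two targets in a duplex need not fail together. For that material, I would ask for 2 µl in duplicate, validated by spiking 40–50 negative extracts and counting failures for each target.

The deciding fact is that these females came unfed from the colony chambers. The trouble is associated with ticks collected after attachment to a host, and unfed laboratory-bred ticks can be expected to amplify normally at 10 µl. Dropping to 2 µl would sample a fifth as much DNA per well and make a light infection easier to miss, which works against the purpose of his screen.

I signed off without asking for a rerun. Labs do not all see the same pattern of inhibition, so anyone wanting to confirm it for this kit can compare a few spiked extracts with a spike-only well.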